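How can a working suppressor score zero? In RNA splicing reporters, short sequences are judged against a supposedly neutral insert. That insert can contain an overlooked motif which itself suppresses the splice site, so real suppressors merely tie with it. Any yardstick that shares the activity being sought will conceal it.

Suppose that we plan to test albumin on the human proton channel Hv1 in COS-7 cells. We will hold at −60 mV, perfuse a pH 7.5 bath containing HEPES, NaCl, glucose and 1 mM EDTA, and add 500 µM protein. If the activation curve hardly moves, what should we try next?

Before raising the dose, ask whether our zero is already displaced. Albumin is the candidate sequence here, and the EDTA bath is the neutral insert. In HEK293T cells, chelator alone moves activation by about −40 mV and can leave albumin no further effect, probably by saturating gating. We might be dismissing a real response, although masking varies with cell type and needs checking here.

So next, compare four baths at matched pH: plain, albumin, EDTA and both. Masking should appear as an albumin shift that shrinks in EDTA. If so, continue without chelator. Because albumin might then act by removing inhibitory zinc, test the H140A channel, which binds zinc poorly, and look for association by FRET.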